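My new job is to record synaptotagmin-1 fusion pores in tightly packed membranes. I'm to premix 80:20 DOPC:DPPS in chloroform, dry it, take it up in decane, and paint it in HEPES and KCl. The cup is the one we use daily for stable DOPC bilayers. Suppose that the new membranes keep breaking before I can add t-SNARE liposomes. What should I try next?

Anyone would suspect a damaged aperture, but a cup that holds DOPC bilayers every day is unlikely to be at fault.

What has changed is that I'm asking the same vehicle to carry a different substance. A method that works from solution fails when an ingredient won't stay in solution, and dissolving it earlier in something else doesn't help once that solvent is gone.

DPPS is too insoluble in decane, so the chloroform step is no protection, and I can't count on warming. If I persisted until a membrane held, it might well be short of DPPS. DOPS is the tempting fallback, but its unsaturated chains remove the packing I'm meant to study. Adding about 25% cholesterol would also remove the barrier.

I'll change the route and keep the lipid, since hydrated DPPS mixtures can form bilayers with decane's help. I'll suspend the lipids in pure water at 30 mM, mix 5 µL with 1 µL of t-SNARE liposomes, and dry the droplet over the aperture, cup horizontal, for 60 minutes under vacuum. After mounting it promptly, I'll fill the inside with buffer and press on the top to unplug the hole. Next I'll fill the cis chamber, reseal with a brush dipped in plain decane, and exchange the cis buffer. I'll add nanodiscs once capacitance shows thinning and the baseline is quiet.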